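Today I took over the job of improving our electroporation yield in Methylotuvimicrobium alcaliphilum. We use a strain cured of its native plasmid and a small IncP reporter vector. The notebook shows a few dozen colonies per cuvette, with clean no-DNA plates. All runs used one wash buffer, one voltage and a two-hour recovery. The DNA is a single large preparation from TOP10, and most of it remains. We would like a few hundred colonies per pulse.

With poor yields in this species, I first ask where the DNA was grown. Plasmid from E. coli lacking Dcm, or both Dam and Dcm, can give no transformants, and it should be remade before anyone adjusts the pulse. Ours came from TOP10, which has both methylases, so that problem does not apply. Our recipient also has no native plasmid to compete with the vector. I can keep this stock and optimize in the ordinary way.

1. I will measure the DNA concentration and make aliquots, so that every cuvette receives the same mass in the same volume.

2. For each session I will harvest one culture and divide it among the conditions, matching the final cell densities. Our present protocol will be the reference. The reporter already replicates in this strain, so it also serves as the positive control, alongside a no-DNA pulse.

3. I will compare antibiotic-free recovery times first, since two hours may be short. Overnight is a reasonable guess, which I will test against the current period and a longer one. Cells can divide during a long recovery, so extra colonies may include siblings.

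4. With recovery fixed, I will compare wash buffers and then voltages on either side of our current setting. I will record time constants and repeat any pulse that arcs.

5. I will spread known fractions on selective plates and calculate efficiency as colonies / (micrograms of DNA × fraction plated). For 0.5 micrograms with one fifth plated, that means dividing the count by 0.1.

6. I will run each comparison about three times with fresh cells, so that one lucky batch does not choose the protocol.

7. I will confirm several colonies from the leading conditions by PCR.

Whichever combination performs consistently best will become our standard. I can start the first culture this afternoon.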